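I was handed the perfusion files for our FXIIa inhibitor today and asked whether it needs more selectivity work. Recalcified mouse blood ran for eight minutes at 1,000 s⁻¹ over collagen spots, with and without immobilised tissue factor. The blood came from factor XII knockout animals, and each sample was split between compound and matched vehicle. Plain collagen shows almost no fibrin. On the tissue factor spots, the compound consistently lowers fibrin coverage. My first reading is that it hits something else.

Could this be on-target? In normal blood it could, because fibrin on immobilised tissue factor can remain partly FXIIa-dependent during short arterial perfusions. Reports on that conflict, so I would check it with corn trypsin inhibitor before interpreting wild-type runs. But these animals have no factor XII, leaving no FXIIa for the compound to inhibit. My first reading stands. I will report vehicle minus treated coverage, with baselines, as an off-target effect, and request assays against thrombin and factors Xa, XIa and VIIa.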